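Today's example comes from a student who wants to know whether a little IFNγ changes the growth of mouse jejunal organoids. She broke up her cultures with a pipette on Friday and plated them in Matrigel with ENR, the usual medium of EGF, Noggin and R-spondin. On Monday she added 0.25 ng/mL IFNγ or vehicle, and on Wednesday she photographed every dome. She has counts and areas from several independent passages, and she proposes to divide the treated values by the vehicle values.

An organoid count reflects how many fragments survived being torn apart, as well as anything that happened to them later. That matters when IFNγ goes in within minutes of passaging. At that point even 0.25 ng/mL reduces establishment, so a tolerated dose can appear to inhibit growth. Vehicle wells cannot correct for it, since the loss needs injury and cytokine together. After 90 minutes in cytokine-free medium, this dose no longer has that effect.

Now look at her calendar. She passaged on Friday and dosed on Monday, so the cytokine met organoids that had had three days to heal. Her exposure lasted two days, well short of the five that can deplete stem cells.

She should therefore do just what she proposed. Within each passage, she divides the mean treated count by the mean vehicle count, and does likewise for area. She then summarizes those ratios across passages. The count ratio mainly tells her about survival, and the area ratio answers her question about growth.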